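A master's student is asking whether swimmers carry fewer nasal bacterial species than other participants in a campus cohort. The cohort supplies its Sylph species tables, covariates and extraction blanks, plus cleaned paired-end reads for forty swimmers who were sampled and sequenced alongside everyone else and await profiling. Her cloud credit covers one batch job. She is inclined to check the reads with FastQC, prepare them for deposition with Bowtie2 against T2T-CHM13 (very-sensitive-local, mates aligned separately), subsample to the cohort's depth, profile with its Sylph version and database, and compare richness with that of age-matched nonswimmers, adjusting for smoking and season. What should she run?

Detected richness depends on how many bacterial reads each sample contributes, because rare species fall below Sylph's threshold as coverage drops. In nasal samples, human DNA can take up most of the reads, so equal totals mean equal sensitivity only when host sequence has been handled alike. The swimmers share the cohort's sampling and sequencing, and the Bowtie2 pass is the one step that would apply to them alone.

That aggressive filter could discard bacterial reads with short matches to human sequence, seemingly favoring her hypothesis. Would losing few reads necessarily mean losing few species? Richness counts a barely detected organism the same as a dominant one, so if many sit near Sylph's threshold, selective removal could erase them while hardly changing the overall composition. Subsampling afterward cannot restore the missing sequence. Any calls supported by leftover human reads would also vanish from swimmers alone. Removing human reads might raise bacterial depth, but she cannot count on these effects cancelling. The filter could create the very deficit she is looking for, and no adjustment could separate it from swimming. Nor can she refilter the nonswimmers from their tables.

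Her job should run FastQC, subsample the cleaned pairs as supplied, and profile them with the cohort's Sylph version, database and settings. Bowtie2 should come last, on a separate copy used only for deposition. After confirming that the cohort's tables came from reads cleaned in the same way, she can make the age-matched comparison, adjusting for smoking and season.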